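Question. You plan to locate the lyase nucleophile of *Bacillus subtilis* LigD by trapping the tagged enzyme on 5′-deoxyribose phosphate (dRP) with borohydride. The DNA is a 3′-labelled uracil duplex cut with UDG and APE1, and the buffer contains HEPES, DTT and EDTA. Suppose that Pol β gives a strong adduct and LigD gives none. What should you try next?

Model answer. The experiment presents a reactive group without its completed surroundings. Proteins often need adjoining contacts to engage a target, much as a nanobody can recognise two paired histones but neither separately.

Here the dRP lies beside an unfilled one-nucleotide gap. Unlike Pol β, LigD detectably releases dRP only after filling, probably because the DNA ends must touch. The missing adduct may therefore reflect the substrate, and doesn't show that a nucleophile is lacking.

Repeat the trapping on DNA that supports activity. Either replace EDTA with about 0.6 mM MnCl₂ and 10 µM templated dNTP, or build a fully paired nick whose downstream strand has an extra, unpaired, 5′-phosphorylated deoxyuridine. Treat that nick with UDG alone to leave a dangling dRP, which should trap LigD without any synthesis.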